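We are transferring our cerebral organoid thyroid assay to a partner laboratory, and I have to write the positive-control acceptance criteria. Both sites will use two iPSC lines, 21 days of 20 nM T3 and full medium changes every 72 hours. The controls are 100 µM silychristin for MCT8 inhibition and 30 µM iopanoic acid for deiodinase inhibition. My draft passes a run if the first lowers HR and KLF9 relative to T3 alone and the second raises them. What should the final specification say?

Your draft would fail correctly performed runs. On this schedule both controls raise T3-responsive transcripts above T3 alone. I think depletion of T3 between feeds in the uninhibited wells is the likeliest reason, though that is only my reading. Shortening exposure to two or three days will not help, as neither compound then changes the transcripts consistently. Base the specification on the medium.

1. Fix the layout. Each line needs T3 alone, T3 with each inhibitor, and matching organoid-free wells. Use six to ten organoids in 4 mL, with equal numbers across conditions.

2. Fix the dosing. Apply each inhibitor for 24 hours, then add 20 nM T3 with inhibitor at every feed.

3. Fix the sampling. Collect medium 72 hours after the last full change and quantify T3, 3,3′-T2 and 3′-T1 by LC-MS/MS. ELISA is also suitable for T3.

4. Require viability comparable to T3 alone. Otherwise dying organoids could pass as inhibited ones.

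5. Require substantial T3 loss without inhibitor, well beyond that in organoid-free wells. Calculate it as (starting T3 − remaining T3)/starting T3, and expect roughly 80%.

6. Require both controls to reduce that loss relative to T3 alone in the same line and run. This is the main criterion. Amounts vary, so derive numerical margins for each line from replicate runs at both sites.

7. Require the controls to differ in T2/(T2 + T1). Expect around 40% for T3 alone and silychristin, and above 90% for iopanoic acid. This catches swapped controls, which the direction of T3 loss or expression would not reveal.

8. Record HR and KLF9 as supporting data, noting that increases are expected with both compounds.

Delete the clause requiring silychristin to lower expression, and accept the transfer when the partner meets criteria 4 through 7 in both lines.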